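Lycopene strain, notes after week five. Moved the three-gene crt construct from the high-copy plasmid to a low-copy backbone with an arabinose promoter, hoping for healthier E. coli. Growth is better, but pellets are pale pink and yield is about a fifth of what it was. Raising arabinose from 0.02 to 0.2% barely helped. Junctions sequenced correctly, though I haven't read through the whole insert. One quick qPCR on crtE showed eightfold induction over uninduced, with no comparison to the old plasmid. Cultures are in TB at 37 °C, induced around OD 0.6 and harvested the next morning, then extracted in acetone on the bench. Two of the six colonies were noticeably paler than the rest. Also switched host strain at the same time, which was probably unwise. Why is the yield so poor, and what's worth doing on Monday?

My best bet is lost gene dosage, since the copy number drop could easily explain a fivefold loss. More arabinose barely helped, so the promoter may be near saturation, and eightfold induction says nothing about the old expression level. The host is my next suspect, especially if it consumes arabinose. Growth at 37 °C probably costs yield too, and the two paler colonies could mean mutations or a mixed plasmid population.

On Monday I'll send plasmid from one pink and one pale colony for whole-plasmid sequencing, check the host's ara genotype, and transform both old and new plasmids into both hosts. Comparing three colonies of each will separate construct from host. I'll induce with 0.2% arabinose at OD 0.6, split cultures between 30 and 37 °C, and harvest at 24 and 48 hours.

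If yield follows the plasmid and its sequence is clean, I'll try a medium-copy backbone or stronger ribosome binding sites. If it follows the host, I'll switch back or use one that can't consume arabinose, such as BW25113. A mutation means restarting from a verified clone. My fallback is the old strain at 30 °C.

Lycopene degrades in light and air, so I'll extract in foil-wrapped tubes at 55 °C for 15 minutes, repeat until the pellet is white, read promptly at 474 nm and normalise to biomass.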